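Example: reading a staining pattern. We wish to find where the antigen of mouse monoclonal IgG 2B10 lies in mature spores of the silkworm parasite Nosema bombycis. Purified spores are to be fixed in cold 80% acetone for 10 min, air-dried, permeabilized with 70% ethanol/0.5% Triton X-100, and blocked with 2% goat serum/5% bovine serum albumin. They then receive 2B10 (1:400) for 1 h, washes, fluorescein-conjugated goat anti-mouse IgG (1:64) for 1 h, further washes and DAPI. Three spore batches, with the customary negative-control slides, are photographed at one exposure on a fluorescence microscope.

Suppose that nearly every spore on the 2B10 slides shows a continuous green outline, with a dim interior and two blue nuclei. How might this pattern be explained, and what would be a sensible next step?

Let's draw the spore as a protein exospore, a thick chitin-rich endospore and a plasma membrane surrounding the contents. Two blue nuclei are normal for Nosema, and a fluorescent shell looks like a ring in focus, so we have label at the periphery.

Could we get that ring without specific binding? The wall might autofluoresce or hold IgG, particularly with the secondary at 1:64. However, acetone does not create the fluorescence that aldehydes can, and goat serum and albumin reduce sticking. Background strong enough to outline nearly every spore would also appear on the negative controls at the same exposure. If those are dark, including one with irrelevant mouse IgG, we can dismiss it.

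What else does the preparation do? Acetone and ethanol precipitate proteins and extract lipids, Triton removes membranes, and drying can shrink the contents. These might displace some antigen, but a smooth, continuous outline on nearly every spore, with the nuclei still in place, is an unlikely product of leakage. These treatments also leave chitin intact, and entry of a small dye such as DAPI does not prove entry of a 150 kDa antibody. We therefore cannot use the dim interior to exclude additional antigen inside. Poor access would not itself create specific binding at the wall, though, so the positive signal still counts.

With clean controls, we should read the pattern as an antigen associated with the spore wall. The wall's layers lie too close together for ordinary fluorescence microscopy to separate, so the sensible next step is immunogold electron microscopy with 2B10 on ultrathin spore sections, alongside an isotype control. Labeling the cut face exposes the wall and contents alike, letting us distinguish exospore from endospore and see whether any antigen also lies within.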